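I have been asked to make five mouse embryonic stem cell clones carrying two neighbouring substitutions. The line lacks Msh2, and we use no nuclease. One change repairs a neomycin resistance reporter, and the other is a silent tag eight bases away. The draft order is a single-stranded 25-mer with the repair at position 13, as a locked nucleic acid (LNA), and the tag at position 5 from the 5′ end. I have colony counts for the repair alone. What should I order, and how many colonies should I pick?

Above all, I must make linkages 5–6, 6–7 and 7–8 phosphorothioate, directly on the inner side of the tag. The tag stays ordinary DNA, the other linkages stay phosphodiester, and the central LNA remains.

My reason is that the first six to eight nucleotides seem to be cut off by an endonuclease after annealing. Any cut between my two changes would give me a resistant colony without the tag. With the draft oligo I would expect only about one colony in ten to have both, whereas adjacent protection should give me most of them. I am tempted to cap the 5′ end, but that cannot stop an internal cut. Sliding the block inward would leave cleavable bonds beside the tag and forfeit about half the benefit.

The evidence comes from one locus and one position, so I will pilot both oligos and compare resistant colonies per cell multiplied by the fraction carrying both changes. I will plate generously, since the extra mismatch lowers yield. Sequencing ten colonies gives me a 95% chance of five clones if retention is at least 70%, and I will keep spares.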